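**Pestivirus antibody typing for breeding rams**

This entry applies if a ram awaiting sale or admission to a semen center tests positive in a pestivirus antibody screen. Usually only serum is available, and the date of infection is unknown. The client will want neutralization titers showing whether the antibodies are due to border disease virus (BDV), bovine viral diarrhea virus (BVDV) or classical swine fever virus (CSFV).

1. Book genotype 2 CSFV (Diepholz or Catalonia01) with genotype 1, BDV and BVDV for every ram's first test, in a laboratory authorized for live CSFV. Include the Italian ovine pestivirus when available. Sheep infected with this CSFV relative neutralize genotype 2 strongly but generally favor BDV over genotype 1, so omitting genotype 2 invites a false BDV report.

2. Never drop the added strains because a genotype 1 titer is low. Low titers are expected in the animals you are looking for.

3. Record a separate endpoint for each strain, since merging genotypes conceals the gap. Flag sera that neutralize genotype 2 or the ovine virus much better than BDV and BVDV.

4. Note the unknown infection date on the report. The pattern is established in pregnant ewes about six weeks after experimental infection with one isolate, and rams infected long ago may differ.

5. Word flagged results as "suspected CSFV-related infection", because the panel does not reliably separate the ovine virus from CSFV. Forward them to the veterinary authority for CSFV exclusion.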